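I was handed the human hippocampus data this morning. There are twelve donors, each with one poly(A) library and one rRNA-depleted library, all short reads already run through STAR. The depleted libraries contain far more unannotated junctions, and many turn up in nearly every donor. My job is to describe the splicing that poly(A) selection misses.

I first need to know whether those reads were spliced at all. Depletion retains intronic repeats, and STAR can split a mismatched read between nearby copies, inventing an intron. That could affect several times more of the spliced alignments in the depleted libraries. My usual motif, overhang and recurrence checks would let it through. I will run EASTR on each sample to flag junctions by flank similarity and genomic copy number, remove their alignments, and report flagged fractions by preparation. Then I will recount distinct junctions, treating the survivors as candidates.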